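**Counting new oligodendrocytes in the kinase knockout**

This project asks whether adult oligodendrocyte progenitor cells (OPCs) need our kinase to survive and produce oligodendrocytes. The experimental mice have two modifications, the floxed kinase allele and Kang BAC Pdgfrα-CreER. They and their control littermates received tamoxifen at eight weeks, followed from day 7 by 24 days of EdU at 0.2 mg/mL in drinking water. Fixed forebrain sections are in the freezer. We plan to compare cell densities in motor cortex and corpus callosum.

This driver calls for caution when it is crossed to Tau-mGFP. That combination can produce GFP across the CNS and prevent identification of single cells, even with one tamoxifen dose. The evidence is sparse, but projects needing that reporter should pilot and use the less efficient Rivers Pdgfrα-CreERT2 line. The kinase mice carry no Tau-mGFP, and their new cells are identified by EdU, so use the existing sections and the standard procedure.

1. **Verify loss of the kinase in OPCs.** Use a validated antibody or a probe against the floxed region. The driver typically recombines about 90% of OPCs, but efficiency varies between loci, and EdU says nothing about deletion.

2. **Select matched sections and code the slides.** Oligodendrocyte production differs between regions, so unequal sampling could resemble a genotype effect. Coding keeps the scorer blind.

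3. **Detect EdU together with PDGFRα and CC1.** EdU marks cells that replicated their DNA during the labeling period, and their descendants. The antibodies separate progenitors from oligodendrocytes.

4. **Check that nearly all OPCs contain EdU in both groups.** Do this for each region. If many progenitors escaped labeling, their progeny will be missed, and slower division could be mistaken for poorer differentiation.

5. **Count cells positive for both EdU and CC1.** Divide by the area or volume sampled. This gives the density of new oligodendrocytes and excludes those that existed before labeling.

6. **Measure OPC density and assess cell death.** Count PDGFRα-positive cells and stain adjacent sections for an apoptosis marker. The efficient driver suits these measurements because it leaves few undeleted OPCs to mask a loss.

7. **Compare genotypes using one value per mouse per region.** Fields from the same animal are not independent replicates. Report the differences with confidence intervals and the measured deletion efficiency, so that readers can judge the size of any effect.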